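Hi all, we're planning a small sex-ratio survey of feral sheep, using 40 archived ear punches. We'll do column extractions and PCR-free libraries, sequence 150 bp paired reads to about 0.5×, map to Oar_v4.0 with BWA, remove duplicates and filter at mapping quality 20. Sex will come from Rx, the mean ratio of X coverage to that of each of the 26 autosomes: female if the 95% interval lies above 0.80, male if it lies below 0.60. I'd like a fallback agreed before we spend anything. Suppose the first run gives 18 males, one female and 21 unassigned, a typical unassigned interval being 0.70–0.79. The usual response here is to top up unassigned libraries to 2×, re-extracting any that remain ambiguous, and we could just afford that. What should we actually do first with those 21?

Topping up helps if read sampling is what limits these calls. Taking the genome as roughly 2.6 Gb, 0.5× is nearly nine million reads, with hundreds of thousands on X, so counting error is well under one percent. The Rx interval reflects scatter among the 26 autosomal ratios, which at this depth should be mostly systematic. At 2×, I'd expect much the same 0.70–0.79.

Could the punches be degraded or mixed? Poor DNA could reduce usable reads, but the loss would have to be enormous for counting error to matter. Male and female mixtures could give 0.75, but that needs roughly equal contributions in sample after sample, while sparing 18 males. Sex chromosome abnormalities in half the flock are less credible still. What strikes me is that 18 against 22 is an ordinary sex ratio, with almost all the expected females missing.

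The cutoffs come from human data and assume that two X copies yield a ratio near one. Here I have a different assembly, where gaps and repeats on X could cost it disproportionately many reads after filtering at mapping quality 20. If X is recovered at about three quarters of autosomal efficiency, ewes land where these samples do, and new extractions would land there too. I can test that independently, because the same bias should put the called males near 0.37–0.40 instead of 0.50, and their cutoff would have hidden it. Pseudoautosomal reads may lift them slightly above half the female value.

I'm fairly confident these would be females displaced by mapping bias, though I wouldn't relabel them on the counts alone. I'd spend nothing and first recalibrate Rx from the existing alignments, plotting all 40 and using the 18 males as the one-copy standard. If the 21 form a tight cluster at about twice the male value, I'd call them female, leaving any sample outside both clusters unassigned.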